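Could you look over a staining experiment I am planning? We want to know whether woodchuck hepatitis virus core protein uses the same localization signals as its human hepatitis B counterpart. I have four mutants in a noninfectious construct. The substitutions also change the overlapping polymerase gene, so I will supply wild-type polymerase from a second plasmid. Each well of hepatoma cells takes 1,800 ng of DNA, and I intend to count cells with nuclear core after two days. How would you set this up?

The natural choice is 900 ng of each plasmid, so that no cell lacks polymerase. With human hepatitis B core, however, extra polymerase tends to keep the protein cytoplasmic, which could hide the shifts you want.

Begin with less than one part polymerase plasmid to five parts core plasmid by mass. For you, that means under 300 ng, so try 200 ng with 1,600 ng of each core construct.

That guide comes from one construct in Huh7 cells and is not established for woodchuck core. Check it by holding core at 1,600 ng and adding 0, 50, 100 or 200 ng of polymerase, topped up with empty vector. Use your most nuclear mutant, and favor the lower doses if its nuclear staining declines.

Also stain wild type at several doses and times, since it may be nuclear early or when scarce. Compare mutants with it at identical dose and timing, using one antibody, and confirm similar expression by Western blot. Call a mutant cytoplasmic only if it stays so without polymerase.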